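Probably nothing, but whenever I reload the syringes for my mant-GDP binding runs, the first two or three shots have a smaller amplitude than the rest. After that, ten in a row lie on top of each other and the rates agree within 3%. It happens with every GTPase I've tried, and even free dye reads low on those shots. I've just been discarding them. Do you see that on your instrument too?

I don't have an instrument of my own, but that is normal stopped-flow behavior, and discarding those shots is the right thing to do.

The lines between the drive syringes and the mixer hold liquid from before the reload, often wash buffer, which dilutes the first few shots until fresh solution has pushed it through. Your free dye result shows that the effect has nothing to do with the protein, and ten overlapping traces with rates within 3% show that the system is fully flushed afterward.

I'd make three or four priming shots a fixed part of the protocol, then average the next five to ten. A fixed rule saves you from judging traces by eye. Keep the early shots out even when they fit nicely, since dilution can alter the observed binding rate as well as the amplitude. If you change the shot volume or tubing, use free dye to recheck how many you need, because it is the total volume flushed that matters.

If protein is scarce, load enough for a whole set at once and work from low to high mant-GDP concentration, so you can skip buffer washes within a series. You can also refill gently just before a syringe empties, which helps keep air out. Otherwise, carry on as you are.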